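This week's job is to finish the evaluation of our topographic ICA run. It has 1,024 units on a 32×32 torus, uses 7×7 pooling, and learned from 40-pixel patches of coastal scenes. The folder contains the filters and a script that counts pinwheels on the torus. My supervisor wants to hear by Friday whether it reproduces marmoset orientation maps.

That script treats the torus as cortex, which requires smooth retinotopy throughout. Our units were arranged by energy correlations, so I can expect only local order. Clusters far apart might pile different orientations onto one image location. The map I really need has each unit at its receptive-field center.

I will get centers from Gabor fits, omit those with mean absolute error over 12.5% of filter range, and plot unsmoothed dots in cyclic orientation colors.

My eyes could fool me, so I also need D = Σ p log(pB) for each orientation class, using 4, 5 and 6 equal classes. B is the number of equal spatial bins, roughly the class size, and p is each occupied bin's share. The reference is 10,000 uniform random sets of matching size and extent.

If D is ordinary or low, my answer is no, assuming I can recover synthetic domains with realistic scatter. If it is high, I must shuffle orientations over fixed centers before believing it. The pinwheel script waits until then. I also won't call a failure rodent-like, since rodents lack the torus's domains.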